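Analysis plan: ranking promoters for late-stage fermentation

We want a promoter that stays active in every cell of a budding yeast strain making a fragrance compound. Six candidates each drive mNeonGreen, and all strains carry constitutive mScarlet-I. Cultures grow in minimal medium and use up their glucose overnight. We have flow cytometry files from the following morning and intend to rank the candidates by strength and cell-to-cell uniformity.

We will rebuild the candidates to drive mScarlet-I before ranking them. Glucose exhaustion strongly acidifies only some cells. Although their commonly quoted pKa values are similar, mNeonGreen dims in those cells while mScarlet-I stays bright. Green/red could therefore make a perfectly uniform promoter look patchy.

After revalidating each construct under a known activating condition, we will exclude doublets and budding cells and score each cell as red fluorescence height divided by forward-scatter height (FSC-H). Rankings will use this score's median and spread. Size is only an approximate proxy for general expression.

Constitutive controls for both colors will undergo the same fermentation. Red must correlate with FSC-H, and red/FSC-H must have one peak. If constitutive green splits, similar splits in our existing files will not count against a candidate.

Strains lacking mNeonGreen will also carry pHluorin2. Around four and eight hours after exhaustion, we will fit two Gaussian components to its violet-excited/blue-excited emission ratio, where lower means more acidic. We will compare scores between the groups, recognizing that they also differ in growth.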